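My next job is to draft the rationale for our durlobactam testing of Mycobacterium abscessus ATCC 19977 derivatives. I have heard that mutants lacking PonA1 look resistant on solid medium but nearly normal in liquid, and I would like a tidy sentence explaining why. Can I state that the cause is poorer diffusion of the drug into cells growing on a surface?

No, that would turn a guess into a finding. What I can state firmly is that PonA1 loss takes the minimum inhibitory concentration (MIC) from about 8 to over 128 mg/L on 7H10 agar at five days, while the MIC in 7H9 broth at three days doubles at most.

Those assays differ in several ways at once. Poor diffusion is conceivable, but so is a change in the physiology of surface-grown cells, and the medium or the two extra days could account for the gap instead. Reading both formats on days three and five would help me judge the part played by time, though it would not establish diffusion.

The choice of assay stands without an explanation. I'll specify twofold durlobactam dilutions in 7H10 agar from 1 to 128 mg/L, with drug-free controls. Derivative, parent and type strain will be spotted at 15 µL and OD600 0.05, then read after five days at 37 °C.

My sentence will be: "We use agar dilution because an unchanged broth MIC does not exclude acquired durlobactam resistance."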